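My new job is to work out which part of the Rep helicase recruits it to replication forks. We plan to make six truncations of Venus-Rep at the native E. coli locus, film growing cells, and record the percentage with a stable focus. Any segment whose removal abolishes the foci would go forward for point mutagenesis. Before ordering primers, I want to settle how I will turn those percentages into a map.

The usual approach is to subtract untagged cells and call the remainder recruitment, but that removes only autofluorescence. Venus alone, driven by the rep promoter, gives apparently immobile foci in roughly 30% of growing E. coli, while untagged cells give under 1%. Full-length Venus-Rep sits only about five points above Venus alone, comparable to replicate variation. I could end up mapping differences that have nothing to do with recruitment.

Labs get differing results here, so I must first check whether we have any signal to lose. I'll delete all of the rep coding sequence from the fusion, keeping its expression signals, and verify similar brightness. Then I'll image that strain, the full-length fusion, untagged cells and washed stationary-phase fusion cells identically, scoring blind in three or more experiments.

The truncations go ahead only if the growing fusion exceeds both the Venus-only and non-replicating values by more than replicate variation. Otherwise, since brief visits or a few copies could escape us, I'll report binding as undetected at our limit and map the interaction with another assay.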